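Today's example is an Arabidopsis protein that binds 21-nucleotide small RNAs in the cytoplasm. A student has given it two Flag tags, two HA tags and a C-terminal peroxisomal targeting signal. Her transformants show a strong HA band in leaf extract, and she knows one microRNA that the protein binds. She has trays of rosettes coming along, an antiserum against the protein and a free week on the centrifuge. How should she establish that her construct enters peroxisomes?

She should follow the microRNA. A protein band reports what entered, survived and stayed, and an HA-tagged protein can deliver RNA efficiently while being barely visible in purified peroxisomes. Her strong band in leaf extract is no guarantee. Nor is her antiserum, which may give a weak signal too. The tag might promote degradation or export, but the cause is unknown and the evidence is thin, so she must test her own construct.

First, she needs matched lines with and without the signal, which must sit exposed at the very end of the protein. Since she has an antiserum, she should add an untagged version, which may be much easier to see. Without one, a minimal tag would be prudent.

Next, she purifies peroxisomes from the lines side by side, starting with about 20 grams of fresh, never frozen, leaves per sample, and recovers both RNA and protein.

She then runs separate blots for the fusion and for the marker hydroxypyruvate reductase. The fusion blot gets more peroxisomal protein. A loading series tells her how much more, and she reports both amounts.

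Now comes the deciding test. Across biological replicates, the microRNA should appear in peroxisomes only when the signal is present. Both lines must contain it in total extract and yield comparable marker, or the difference could reflect supply or recovery. If it arrives, she keeps the line, however faint the protein. If neither RNA nor protein shows up, import is unproven, and the C-terminus may be buried.

Finally, she compares the cargo with an immunoprecipitate of the identically tagged, untargeted protein, and checks by immunoblot or mass spectrometry that no other RNA-binding protein carried it in.

Remember that this test is established only for small RNAs that survive in the organelle, and it best suits cytoplasmic proteins. It gives her neither an affinity nor the fraction imported.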